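Seeing few shared mutated genes among replicate populations, one might hastily call their evolution unrepeatable. But the similarity score divides shared genes by all mutated genes, and mutations that appear briefly in one population swell only the denominator. Lasting changes may be just as parallel.

Similarly, a silencing RNA can look feeble when tested on a fluorescent reporter with a long target insert, perhaps because the message folds differently or keeps being translated after cutting. Each comparison mixes the property of interest with a bystander.

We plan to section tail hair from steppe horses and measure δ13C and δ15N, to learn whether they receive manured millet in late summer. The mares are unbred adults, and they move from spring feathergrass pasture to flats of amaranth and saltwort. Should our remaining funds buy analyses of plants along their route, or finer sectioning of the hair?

Here too a bystander changes between the things compared. Like brief mutations or insert length, wild C4 intake can shift the score, making late-summer hair look fodder-fed. Finer sections would merely date the shift.

Choose the plants. Wild C4 herbs can carry about 2.3‰ higher δ15N than adjacent C3 herbs in semi-arid northern China, with species differing from roughly 1‰ to 5‰. The pattern isn't found consistently, so for these horses it remains a suspicion. Measure both plant types within unmanured sites, noting any baseline change along the route.

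If the offset were 3‰ and δ13C implied a rise of 0.4 in the C4 share, grazing would supply 1.2‰. Subtract that from the seasonal δ15N rise, and consider manured fodder only if the remainder exceeds its uncertainty.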